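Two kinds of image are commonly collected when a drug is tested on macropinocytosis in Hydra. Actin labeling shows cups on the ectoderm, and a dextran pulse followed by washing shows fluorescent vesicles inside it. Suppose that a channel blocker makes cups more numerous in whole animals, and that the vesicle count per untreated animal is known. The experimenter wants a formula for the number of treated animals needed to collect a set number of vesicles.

Consider how each image fills with objects. If cups form at rate r in the imaged area and survive for a mean time L, a steady-state snapshot contains rL cups. If a fraction f close, a pulse of length t produces about rft vesicles, ignoring fusion and loss. Collecting N vesicles thus takes N/(rft) animals.

Lifetime appears only in the cup count, and closure appears only in the vesicle count. Tripling L triples cups without adding vesicles. Tripling r while f falls to a third does the same. Cup enrichment alone therefore cannot supply the denominator.

Intact Hydra in 50 µM GdCl3 show such a divergence, with markedly more cups but no detectable gain in filled macropinosomes after a 20-minute pulse. The cause is unresolved, and the evidence is too limited to exclude a modest change.

Set the animals in each group to N/v, where v is control vesicles per animal for the same preparation and imaged area. Use N/(gv) for the treated group only when a replicated, parallel dextran pilot demonstrates a g-fold gain. Dividing by an unsupported factor k leaves roughly N/k vesicles.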